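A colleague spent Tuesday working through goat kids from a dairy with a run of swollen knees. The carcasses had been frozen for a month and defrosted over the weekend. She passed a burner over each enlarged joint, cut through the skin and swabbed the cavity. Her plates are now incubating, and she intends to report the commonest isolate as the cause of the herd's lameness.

The growth on such plates has two sources: the joint itself, and whatever the blade and swab carry in from the coat. Freezing may help surface bacteria penetrate skin, and defrosting lets them multiply. A quick pass with a burner can spare those sheltered by hair, so her commonest isolate could simply be a skin resident.

The main correction is to wet the cleaned skin with 70% alcohol first. Once it has dried and the bottle and wipes are well away, she should flame for 2–4 seconds, open with a new sterile blade and swab the lining without brushing the wound. This may cut mixed growth by about half. That expectation rests on limited piglet evidence, so she should record the share of mixed plates in her kids.

Plenty of contamination will persist. She should therefore sample a normal-looking opposite knee before each kid's diseased joints and compare how often each species appears in the two groups. For Tuesday's plates, she can place most trust in moderate or heavy pure growth of a recognized pathogen.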